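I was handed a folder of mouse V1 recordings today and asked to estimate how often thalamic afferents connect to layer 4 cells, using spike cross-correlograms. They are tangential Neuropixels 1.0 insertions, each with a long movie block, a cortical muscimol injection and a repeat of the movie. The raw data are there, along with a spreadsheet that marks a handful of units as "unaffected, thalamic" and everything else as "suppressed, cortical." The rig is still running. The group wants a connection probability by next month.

That single "suppressed" category bothers me. It lumps a unit that lost 80% of its spikes together with one that lost 98%, and the first is just what a thalamic axon can do under cortical muscimol. If axons are hiding there, I am missing presynaptic units and counting them as possible targets, which corrupts both the numerator and the denominator. The labels have to be redone.

I'll start from the original sort, recovering clusters thrown out only for being tiny, multipeaked, spatially broad or flagged multiunit. For every unit I'll average the raw spike band over as many as 50,000 events, on every channel, with sampling offsets fixed. With several milliseconds on screen and the scale capped around 5 µV, an afferent should show a short spike and then a second peak that lasts beyond 1 ms and reaches more than 10 channels.

The comparison that matters most is with the neighbors. I can only make it where local cells went practically quiet, and only for units whose waveforms held steady. There I need the leftover rate and the ratio of after to before. Something like 0.2 against a background of 0.02 points to an axon, though the scatter is wide and I have no validated threshold.

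Slow peak plus leftover firing earns "putative afferent." One without the other stays out of the pair analysis, since I can't rule out a half-silenced cortical cell.

Other groups have had mixed results with this, so I should check it on our rig. I'll ask for sessions that end with 100 nL of 100 µM tetrodotoxin in the lateral geniculate, after the muscimol. My candidates ought to stop firing.

Only then will I run correlograms, on the drug-free block, and divide connected afferent–neuron pairs by all such pairs tested. Estimates from the older sessions will be marked as resting on putative labels.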